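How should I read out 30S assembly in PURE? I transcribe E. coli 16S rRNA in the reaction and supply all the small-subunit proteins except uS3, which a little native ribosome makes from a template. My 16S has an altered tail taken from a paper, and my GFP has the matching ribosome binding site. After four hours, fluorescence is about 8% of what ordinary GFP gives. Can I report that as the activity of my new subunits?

Not yet, because native ribosomes could be making that GFP. Their leak on published orthogonal Shine–Dalgarno (SD) sequences ranges from undetectable to about 10% of normal expression, depending on the lab. Subunits built from unmodified parts are weak, so leak can rival their output.

First, give native ribosomes your reporter and the ordinary one in separate reactions. Do the same with engineered subunits alone, and include a blank without 16S. Then calculate two ratios:

- Leak = native output from your reporter / native output from the ordinary reporter.
- Discrimination = engineered output from your reporter / native output from your reporter.

Keep the pair if leak is low and discrimination is high. Otherwise, one option is to complement both the standard strong SD and the 16S anti-SD, preserving antiparallel pairing and the spacing to the start codon. Supply purified bS1, which this pair needs. The new subunits will also read other messages, but you only need native ribosomes to ignore GFP.

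Leak can then fall to background, around 2%. That may not hold everywhere, so repeat the test after switching.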